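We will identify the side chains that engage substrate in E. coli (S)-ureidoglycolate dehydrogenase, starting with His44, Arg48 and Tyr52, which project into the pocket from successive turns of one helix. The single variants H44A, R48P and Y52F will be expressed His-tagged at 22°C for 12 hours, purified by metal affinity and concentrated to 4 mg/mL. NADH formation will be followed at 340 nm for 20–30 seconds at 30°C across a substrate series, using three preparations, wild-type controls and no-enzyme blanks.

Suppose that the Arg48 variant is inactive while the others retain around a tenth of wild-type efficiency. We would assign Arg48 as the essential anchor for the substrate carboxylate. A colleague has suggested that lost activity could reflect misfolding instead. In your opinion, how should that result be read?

Let's imagine we name Arg48 as the anchor and turn out to be wrong. The blanks were flat, the wild type was active, and all three preparations agreed. What could they all have missed? Working backwards, we reach the choice of substitution. H44A and Y52F mainly trim side chains, but R48P also changes the backbone.

With residues 44, 48 and 52 on successive turns, position 48 lies inside the helix. Proline has no amide hydrogen to donate to the carbonyl of residue 44, and its ring crowds the preceding turn. We should therefore expect a kink or local unwinding that displaces His44 and Tyr52 as well. Is that enough to explain a dead enzyme? Each neighbouring substitution costs about tenfold, so disturbing both could cost roughly a hundredfold if the effects are independent. Further distortion of the pocket could easily take us below detection in a 30-second assay.

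The protein needn't unfold for this to happen. It could remain soluble at 4 mg/mL and look normal by circular dichroism or gel filtration, so those checks would not rescue the assignment.

We should therefore read the result as showing only that proline is not tolerated at position 48. Our colleague's concern is well founded, although Arg48 may still bind the carboxylate. We should make R48A and R48M or R48Q, plus R48K to retain the charge, then check folding and NAD⁺ binding and measure kinetics with more enzyme and substrate. A large rise in Km in intact neutral variants, partly rescued by lysine, would support anchoring, while a substrate-bound structure would identify the contact itself.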